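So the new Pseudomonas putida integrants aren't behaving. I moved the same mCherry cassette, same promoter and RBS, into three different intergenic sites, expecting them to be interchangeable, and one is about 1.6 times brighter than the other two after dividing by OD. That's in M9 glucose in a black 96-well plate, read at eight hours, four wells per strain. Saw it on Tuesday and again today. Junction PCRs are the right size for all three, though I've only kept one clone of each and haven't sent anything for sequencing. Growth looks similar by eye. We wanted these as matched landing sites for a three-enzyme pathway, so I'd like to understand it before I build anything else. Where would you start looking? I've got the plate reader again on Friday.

My best bet is a real position effect, as 1.6-fold is unremarkable between sites, but one clone each can't establish that. I'd consider these causes in order:

1. Neighbouring transcription may be reading into the cassette. Check the orientation of flanking genes, and add strong terminators on both sides if they're missing.
2. The bright site may be nearer the origin, giving more copies during growth. Slower growth in M9 doesn't necessarily remove this, since replication can slow too. Check the coordinates, and choose sites at similar distances if you need a close match.
3. That clone may carry a mutation or a second copy, which junction PCRs can miss. Sequence a PCR product spanning each whole insertion, check for retained vector backbone, and replace any faulty clone.

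For Friday, run three independent integrants per site if you can recover them, plus the parent for background. Match starting ODs, scatter the strains across inner wells, and read OD and fluorescence every 15 minutes. Compare at matched exponential OD, since a single eight-hour reading can exaggerate small growth differences.

If only the original clone is bright, replace it. If its siblings match it, the site is responsible, and qPCR of mCherry against a terminus gene, using cells at that same OD, will show whether dosage explains the gap. A single copy near the origin can read well above 1 that way, so use a gene within about 10 kb of the site as the reference if you want to count insertions.

A stable difference needn't stop the build. Put the enzyme you need most of at the bright site, or give it a weaker RBS.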